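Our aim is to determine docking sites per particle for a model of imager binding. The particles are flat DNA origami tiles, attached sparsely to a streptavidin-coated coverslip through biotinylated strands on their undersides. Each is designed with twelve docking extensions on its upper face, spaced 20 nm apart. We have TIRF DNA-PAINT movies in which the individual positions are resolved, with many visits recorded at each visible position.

We will count the resolved positions directly and compare them with the design value of twelve. After drift correction, we will select isolated tiles, align each to the designed grid, and score a position as present when it shows repeated binding above background throughout the movie. We will report the distribution per tile and use its mean in the model. Some positions may be empty because strand incorporation is imperfect. Scoring each half of the movie separately will check that sampling was sufficient.

A different analysis would be needed for micrometer-sized streptavidin beads saturated with linker and subsequently hybridized with docking strands. Their nominal capacity can exceed the usable sites about a thousandfold, so events must be counted over the whole bead and converted through a kinetic simulation.

Here, streptavidin only anchors the tiles, and no site number is inferred from its capacity. The docking strands occupy separate, exposed positions within the TIRF field, and each visible one is sampled repeatedly. Ordinary spot counting therefore answers the question without simulation.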